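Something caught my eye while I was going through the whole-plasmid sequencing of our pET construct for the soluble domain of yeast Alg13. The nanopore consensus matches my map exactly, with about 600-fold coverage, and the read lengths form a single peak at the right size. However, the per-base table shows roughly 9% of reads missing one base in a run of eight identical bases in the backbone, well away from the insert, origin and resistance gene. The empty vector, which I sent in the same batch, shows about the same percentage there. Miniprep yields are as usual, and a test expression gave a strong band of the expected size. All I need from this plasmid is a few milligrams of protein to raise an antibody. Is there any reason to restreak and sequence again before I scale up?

No, go ahead and scale up. Nanopore sequencing often miscounts runs of identical bases because the signal barely changes as they pass through the pore, and 9% of reads dropping one base in a run of eight is unremarkable. The same percentage in your empty vector supports that explanation.

Your consensus matches, the plasmid is the right size and it expresses well. Even a real deletion in a minority of molecules at that position would not change your antigen. Make a glycerol stock of this clone if you haven't already, and grow the large culture under the conditions that worked in your test.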